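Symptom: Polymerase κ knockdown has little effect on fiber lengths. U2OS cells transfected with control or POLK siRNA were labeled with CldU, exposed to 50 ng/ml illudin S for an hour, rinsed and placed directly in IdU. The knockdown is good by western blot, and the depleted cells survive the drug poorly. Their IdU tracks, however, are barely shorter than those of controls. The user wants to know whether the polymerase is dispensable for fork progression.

Likely cause: IdU went in too early. The effect of illudin S on replication builds for hours after washout, probably because the drug must be reduced before it alkylates DNA. An immediate pulse can make deficient cells look normal.

Remedy: Repeat with a delay, even though this separates the colors.

1. Pulse untreated cells with 25 µM CldU for 30 minutes and wash.
2. Apply 50 ng/ml illudin S for one hour.
3. Wash and leave the cells for three hours without drug or label.
4. Pulse with 250 µM IdU for 30 minutes, rinse in cold PBS and harvest.

Measure each color separately and report median IdU length over median CldU length. Neighboring tracks need not share a fork. Vehicle samples for both siRNAs need the same delay and should give ratios near one.

If the problem persists: Three hours rests on limited fibroblast evidence, and activation varies between lines. Try zero, one and three hours, and keep the shortest delay that clearly separates a known deficient control from normal cells. Much longer waits risk mixing slowing with fork collapse.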